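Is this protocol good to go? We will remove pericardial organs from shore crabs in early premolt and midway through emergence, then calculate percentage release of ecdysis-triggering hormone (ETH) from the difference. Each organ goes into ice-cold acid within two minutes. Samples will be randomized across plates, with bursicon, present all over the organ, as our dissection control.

Best answer: Degradation would be the common fear, but prompt cold acid takes care of it. Look instead at the assumption that both groups surrender the same share of their target. If collection leaves more behind in one, you measure recoverability along with biology. Stained bacterial films illustrate this: treated ones can retain extra dye during extraction, concealing an increase.

Your emerging crabs have almost transparent, extremely fragile organs, so more tissue is liable to stay in the animal, inflating apparent release.

ETH is concentrated on the anterior and posterior bars, and missing them can produce about 95% apparent depletion. Bursicon will hardly change, because most of it lies elsewhere. A recovery control must share the target's location. Before starting, add an inspection of both bars ahead of extraction. Drop incomplete organs without reference to their assay values, and state how many you dropped at each stage.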